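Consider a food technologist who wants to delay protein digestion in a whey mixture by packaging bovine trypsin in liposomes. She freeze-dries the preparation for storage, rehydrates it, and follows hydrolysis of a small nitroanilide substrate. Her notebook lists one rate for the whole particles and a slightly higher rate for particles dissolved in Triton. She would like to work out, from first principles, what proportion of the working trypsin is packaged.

A rate counts every enzyme molecule that substrate can reach. Drying and rehydration can leave membranes permeable to small molecules, so write the whole-particle rate as A = U + qP. Here U is unpackaged activity, P is packaged activity, and q is the share of P expressed.

Dissolving the particles gives C = U + P, after allowing for Triton's effect on free trypsin. The difference, (1 − q)P, can be tiny even when P is large.

She therefore needs a protein to distinguish the pools. Soybean trypsin inhibitor, increased until the rate stops falling, eliminates U and leaves B = qP. What looks like incomplete inhibition is the packaged enzyme at work. Thus U = A − B, and the packaged fraction is **1 − (A − B)/C**. When C matches A, this simplifies to **B/A**.

The argument is borrowed from tPA liposomes, where results differ among labs, so its assumptions need testing here. She should verify that the inhibitor stops free trypsin, that B holds steady with longer exposure, and that adding detergent before inhibitor nearly abolishes the signal. She should use the shorter formula only after comparing corrected C with A.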